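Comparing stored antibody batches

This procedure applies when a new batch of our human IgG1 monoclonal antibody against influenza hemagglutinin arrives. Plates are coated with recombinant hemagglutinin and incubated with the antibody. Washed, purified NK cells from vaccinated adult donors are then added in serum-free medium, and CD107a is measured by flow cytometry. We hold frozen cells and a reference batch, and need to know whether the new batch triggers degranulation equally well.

Influenza-induced CD107a reflects all the antigen-bound IgG in a well, including any supplied by the medium. Pooled adult serum carries enough to support CD107a and CD25 before vaccination, so a comparison of visits in one pool can show little change. Such work needs paired plasma on the same cells for antibody effects, and IFN-γ in intact and protein G-depleted serum for cellular effects.

Here the medium is serum-free and the cells are washed and purified. The monoclonal is the only meaningful source of anti-influenza IgG, so an ordinary titration answers the question and there is nothing to deplete.

1. Thaw one donor's cells and rest them for 4–6 hours without cytokines. Use that preparation for both batches, because donor differences could otherwise look like potency differences.
2. Coat and block the plate, then add matching serial dilutions of each batch in replicate. Cover both the bottom and the plateau of the curve, since a saturating dose alone can conceal lost activity.
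3. Include wells without antibody, with an irrelevant human IgG1, and with antibody but no antigen. These reveal spontaneous and nonspecific activation.
4. Wash, then add equal cell numbers with anti-CD107a. Add monensin after one hour and stop at six hours. Matching the timing matters because the signal accumulates.
5. Gate live NK cells and subtract the percentage positive in antigen-only wells from each test value. The remainder is the response to the added antibody.
6. Fit both curves. If their slopes and plateaus agree, calculate relative potency as reference EC50 divided by new-batch EC50, where EC50 is the concentration giving half the maximal response. Values below one indicate a weaker new batch.
7. Repeat with additional donors before accepting the batch. Experience with influenza NK assays is mixed across laboratories, so verify on each run that antigen-only wells remain near unstimulated background.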